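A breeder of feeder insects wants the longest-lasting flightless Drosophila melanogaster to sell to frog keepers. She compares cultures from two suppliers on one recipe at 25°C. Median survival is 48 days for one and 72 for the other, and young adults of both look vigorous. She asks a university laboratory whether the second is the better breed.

1. Why might the ranking mislead?

Symptomless Nora virus is common, and infection in one culture may make another seem 30–60% longer-lived. Surviving 48 days does not demonstrate health.

2. What should the laboratory do?

It should test both by RT-qPCR. If either is positive, it should treat both cultures' eggs with 3% bleach for three minutes, rinse twice for a minute in distilled water, and rear them on fresh food without untested feces.

3. What settles the question?

Nora's effect is poorly established, so survival must be remeasured after two generations. Testing beforehand and again in old age catches reinfection.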